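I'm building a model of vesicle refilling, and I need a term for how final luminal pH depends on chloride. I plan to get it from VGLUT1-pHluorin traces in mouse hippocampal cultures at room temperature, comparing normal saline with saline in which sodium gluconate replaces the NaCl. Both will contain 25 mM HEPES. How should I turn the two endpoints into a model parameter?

Those two endpoints would give your model a false chloride requirement. With gluconate and 25 mM HEPES, glutamatergic vesicles stop short of resting pH by more than half a unit. At the same low chloride, they finish acidifying if HEPES is lowered to 5 mM or the substitute is methanesulfonate. Your matched control cannot expose this, because vesicles in normal chloride recover fully in 25 mM HEPES.

Collect the model's inputs from two other pairs. Compare gluconate with chloride in 5 mM HEPES, and methanesulfonate with chloride in 25 mM. Normalise each trace to the end of stimulation and fit its final level. Keep your original gluconate bath only to show how much the buffer matters.

For rates, apply pH 5.25 saline, with 45 mM MES replacing HEPES, just after stimulation. Fit the decay of the protected fluorescence, using an unstimulated quench as the control. Expect a time constant near 5 seconds in chloride and a longer one with either substitute.

Let chloride govern the acidification rate in your model, using the slowing common to both pairs, and leave the high-buffer gluconate endpoint out of the fit.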